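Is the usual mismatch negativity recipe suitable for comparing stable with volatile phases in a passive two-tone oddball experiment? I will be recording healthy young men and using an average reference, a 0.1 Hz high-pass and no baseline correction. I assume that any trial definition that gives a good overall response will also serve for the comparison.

That assumption can let you down. With your settings, the usual demand for five identical tones before a deviant produces a robust overall response, but corrected tests sometimes miss that it is bigger in stable phases.

A broader definition of deviance, with matched standards, catches the difference. Count any pitch change after two or more identical tones as a deviant. Give standards the same minimum history, then trim them to the deviant count separately for each preceding run length. Lock in that selection before you look at the results.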